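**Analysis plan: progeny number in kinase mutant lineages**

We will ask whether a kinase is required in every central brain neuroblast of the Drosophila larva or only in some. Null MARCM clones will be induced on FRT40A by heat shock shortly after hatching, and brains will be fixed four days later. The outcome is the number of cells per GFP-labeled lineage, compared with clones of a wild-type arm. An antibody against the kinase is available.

**Eligibility.** GFP alone will not qualify a lineage as mutant. These neuroblasts can silence intact tub-GAL80 and transmit that state, producing labeled heterozygous lineages that would falsely suggest the kinase is sometimes dispensable. One channel will therefore carry the kinase stain. A scorer without access to cell counts will call genotypes from cropped images that conceal clone size.

**Primary analysis.** We will compare kinase-negative clones with controls and report how many failed verification. Normal size will never justify exclusion.

**Background.** False clones can make up roughly a fifth of the total, but insertions differ widely. We will count neuroblast clones per lobe in unshocked siblings (b) and induced larvae (m), including empty lobes. GAL80 insertion, age, food, rearing temperature and genetic background will match.

**Fallback.** If staining fails, we will calculate f ≈ b/m and estimate the mutant mean as (observed − f × control)/(1 − f), bootstrapping over brains. This sensitivity analysis will accompany the raw mean. It assumes normal heterozygotes and no effect of induction on background.

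**Interpretation.** A normal-sized fraction near f among all labeled clones will be considered compatible with a universal requirement.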